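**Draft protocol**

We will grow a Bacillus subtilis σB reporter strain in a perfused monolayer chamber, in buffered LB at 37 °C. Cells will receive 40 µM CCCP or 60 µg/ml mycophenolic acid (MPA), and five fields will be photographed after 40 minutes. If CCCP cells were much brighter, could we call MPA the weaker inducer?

**Comments**

One snapshot is being asked to rank two processes, and it will shortchange the slower. In marrow cultures, a one-week harvest of dendritic immune cells makes some progenitors seem poor, though their output peaks after two weeks. MPA may likewise be called weak when it is merely late.

In a mother machine, CCCP's transient signal is half-maximal in about 20 minutes, and MPA's sustained signal in about 190, probably because MPA acts indirectly. Your chamber may differ, so check:

1. Image each treatment every 10 minutes, following MPA for at least 10 hours.
2. Watch for crowding, which can produce false peaks.
3. Subtract baselines, and compare CCCP's peak with four to six frames on MPA's plateau, if one forms.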